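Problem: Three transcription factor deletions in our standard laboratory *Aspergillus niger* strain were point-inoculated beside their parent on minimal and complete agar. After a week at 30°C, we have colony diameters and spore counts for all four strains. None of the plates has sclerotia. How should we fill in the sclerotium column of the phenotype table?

The parent also scored zero, so these plates cannot reveal a defect. This strain needs induction to form sclerotia. Prepare separate plates of malt extract agar with 1% (v/v) Triton X-100, spread 25–100 conidia on each, and incubate at 30°C for six days. Adding detergent to minimal or complete agar does not work. Count sclerotia at the margins of well-separated colonies under a stereomicroscope, and divide by the number of those colonies. Enter a mutant as defective only if it grew adequately and the parent responded on the same medium batch.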